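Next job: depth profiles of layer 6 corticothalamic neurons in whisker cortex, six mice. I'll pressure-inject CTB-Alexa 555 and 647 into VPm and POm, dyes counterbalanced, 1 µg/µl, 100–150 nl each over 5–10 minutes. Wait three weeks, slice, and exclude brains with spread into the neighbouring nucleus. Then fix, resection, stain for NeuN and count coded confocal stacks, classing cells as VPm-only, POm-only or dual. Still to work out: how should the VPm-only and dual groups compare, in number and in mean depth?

Each injection delivers 100–150 ng of CTB at 10–30 nl per minute, a volume equivalent to a sphere roughly 0.6 mm across. That approaches the size of either nucleus, so the spread exclusion matters. Transport over roughly 4 mm takes a few days at most, and conjugated CTB persists in somata for weeks, so three weeks is workable.

Axons bound for POm cross VPm and could take up tracer there, making POm-only cells appear dual. However, slow injections cause limited damage, and intact axons take up much less than terminal arbors do. Erasing the depth difference would require many falsely dual cells in upper layer 6, whereas POm-projecting cells lie deep. Modest contamination would only enlarge and slightly deepen the dual group.

Incomplete POm coverage works the other way, making true dual cells appear VPm-only. This can shift the ratio appreciably and dilute the depth difference, but should not reverse it. Counting where both labelled fields overlap limits the effect.

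Both groups should be substantial, with VPm-only cells probably more numerous, at roughly one to two per dual cell depending on coverage. VPm-only cells should concentrate in upper layer 6a and dual cells in lower 6a, roughly 100 µm deeper on average, with overlapping distributions.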